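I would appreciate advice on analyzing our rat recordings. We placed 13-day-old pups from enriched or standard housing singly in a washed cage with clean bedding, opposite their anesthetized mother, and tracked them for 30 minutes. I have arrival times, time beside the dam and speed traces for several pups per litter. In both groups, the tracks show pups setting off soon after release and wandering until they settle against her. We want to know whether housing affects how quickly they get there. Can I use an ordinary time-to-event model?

A hurried verdict that the clean bedding spoiled these latencies would throw away usable data. That worry comes from mouse pups of about this age, most of which may freeze on a floor with no home scent, even when their mother is there. Their latencies then mostly reflect immobility, and the remedy is to mix in soiled home bedding.

Your tracks show that both groups set off promptly and keep moving until they reach the dam. The floor is evidently not holding them still, and rats have been tested in trials of this length without soiled bedding before. You can proceed as planned.

1. Define zones along the mother's belly and back, and take first entry into either as arrival.
2. Fit your time-to-event model with housing as the predictor and litter as a cluster or random effect. Censor any non-arrival at 30 minutes.
3. Report total time in the two zones, mean distance to the nearer one, and immobility alongside latency.
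4. Keep the same bedding and duration for later litters so that the recordings remain comparable.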